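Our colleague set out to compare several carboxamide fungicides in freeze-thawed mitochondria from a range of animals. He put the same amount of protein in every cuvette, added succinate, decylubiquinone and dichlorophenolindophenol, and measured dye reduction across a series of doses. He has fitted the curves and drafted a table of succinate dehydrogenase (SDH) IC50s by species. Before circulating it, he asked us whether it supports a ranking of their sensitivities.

The ranking is not yet secure. Carboxamides compete with the decylubiquinone he added, so they probably look too weak, and the error need not be equal across species. Its size is poorly established for SDH. Loading by protein adds a second problem, because IC50 changes with the enzyme activity present.

He should repeat the work at matched uninhibited SDH activity, measuring succinate:cytochrome c reductase with only the quinone already in the membranes. The buffer needs cyanide and rotenone and must be free of antimycin. Succinate at 10 mM goes in first, followed by fungicide at uniform DMSO and finally 45 µM oxidized cytochrome c. Slopes at 550 nm, corrected with a malonate blank and divided by the vehicle slope, give the new curves.

Because this readout also requires complex III, each compound in each species needs a parallel curve with 20 mM glycerol-3-phosphate as substrate, again without added quinone. An IC50 more than about ten times higher supports assigning the effect to SDH, while a nearby value leaves complex III in question. The revised table should make no claim about whole-animal toxicity.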